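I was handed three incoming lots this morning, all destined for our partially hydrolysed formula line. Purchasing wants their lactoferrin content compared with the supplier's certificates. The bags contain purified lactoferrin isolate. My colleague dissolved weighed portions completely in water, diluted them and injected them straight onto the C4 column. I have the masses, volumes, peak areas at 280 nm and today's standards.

The mention of hydrolysed formula makes me pause. When lactoferrin is extracted from a food and captured on heparin, some can stay with the matrix, while calcium can interfere with binding. A calibration curve sees neither loss. For that job I would measure spike recovery and, if it were low, move to pH 6.0 phosphate with urea, NaCl, EDTA and Tween 20 together.

These lots have not met the formula yet, though. The isolate dissolved completely and went directly into the instrument. Nobody discarded a residue or used a heparin cartridge, so neither loss can have occurred. Ordinary external calibration is appropriate.

I will confirm that the samples fall within the 10–250 µg/mL standards and that r² is at least 0.995. Then I will multiply each concentration by the solution volume and dilution factor, divide by the mass weighed, and compare with the certificate on the same moisture basis.

Whoever tests the finished formula should check recovery there, since laboratories' experience with it is inconsistent. Today's figures can go to purchasing once calculated.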